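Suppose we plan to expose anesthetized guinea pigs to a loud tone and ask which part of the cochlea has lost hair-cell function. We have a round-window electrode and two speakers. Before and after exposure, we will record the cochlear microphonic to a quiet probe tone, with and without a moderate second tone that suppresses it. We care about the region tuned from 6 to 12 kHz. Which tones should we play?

Most of you would put the two tones close together. In chinchilla round-window recordings, that costs signal. The residual, meaning the part of the probe response that the suppressor changes, lies about 18 dB below the response to a 4-kHz probe alone. Move the suppressor to 2.1 times the probe frequency and it lies only about 8 dB below. A likely reason is that currents at the probe's peak cancel while more basal ones add, though distance from the electrode may contribute.

Now, here is what matters most. The residual reflects the suppressor's cochlear place. Plot the widely spaced result against probe frequency and you misplace damage by about an octave. That dependence plausibly holds in guinea pigs, so adopt it provisionally, without assuming the same residual sizes.

First, put the suppressor at the frequency you want to test, and divide by 2.1 for the probe. To test 10.5 kHz, use a 5-kHz probe. Play the probe at 30 dB SPL and the suppressor at 55 dB SPL from separate speakers.

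Second, subtract the probe-frequency response with the suppressor from the response without it. Subtract vectors, keeping both amplitude and phase.

Third, repeat each condition and estimate noise as half the difference between repeats. You want a baseline residual more than 6 dB above noise, so set your averaging accordingly.

Before exposing any animal, spend a few minutes in two or three healthy ears trying both this ratio and a suppressor 43 Hz below the probe, at several neighboring frequencies. If only one reliably clears noise, use it. If neither does, improve the electrode or averaging before turning up the suppressor, which may blur localization.

If the 2.1 ratio passes, sweep both tones at that ratio before and after exposure, and plot the change in residual against suppressor frequency.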